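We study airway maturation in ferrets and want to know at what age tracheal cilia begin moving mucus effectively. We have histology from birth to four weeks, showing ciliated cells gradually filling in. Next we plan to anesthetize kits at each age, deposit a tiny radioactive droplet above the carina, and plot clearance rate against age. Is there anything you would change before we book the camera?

Build the age curve from kits measured immediately after euthanasia. Exhaled air can carry tracer along a poorly ciliated trachea, so breathing newborns may seem to have effective cilia well before they do. Nor can the newborn rate serve as a blank to subtract, because airflow adds less once cilia work.

Use an approved anesthetic overdose, confirm death, and leave the airway intact. Hold each kit level at 37°C, taking particular care because small bodies cool quickly. Deposit the droplet straight away, begin imaging within about 30 seconds, and record for 15 minutes. Convert counts to percent cleared, 100 × (1 − remaining/initial), and compare the early slopes across ages. Treat these as transport rates, which may not scale directly with ciliary coverage.

Laboratories have not all found the same airflow effect, and this procedure rests mainly on mice. Check it with breathing and euthanized kits at your youngest and oldest ages. Well-ciliated animals should keep most of their clearance after death, whereas barely ciliated ones should lose nearly all of it.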